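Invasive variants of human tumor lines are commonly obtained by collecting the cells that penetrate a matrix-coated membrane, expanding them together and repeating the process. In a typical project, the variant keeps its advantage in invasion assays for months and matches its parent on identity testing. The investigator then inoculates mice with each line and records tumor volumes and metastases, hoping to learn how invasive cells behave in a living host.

The cells were expanded together and never cloned. Such a variant may still be largely parental-like, since an invasive minority can sustain the assay result and both populations pass identity testing. The host then imposes its own selection, and the parental-like cells may generate virtually all tumors and metastases. Volumes alone would conceal this.

The remedy is to take a census before and after growth. First establish a heritable distinction, such as a separate DNA-content peak, and sort the populations to find copy-number features unique to each. Count their proportions in the very suspension used for inoculation. Later, isolate nuclei from each unfixed lesion, stain with DAPI, and exclude doublets and mouse stroma. Divide each population's count by the total for human tumor nuclei and compare with its starting proportion. Use the copy-number features to distinguish replacement from a change in ploidy.

A lesion is evidence only about the cells found in it. Loss of the variant cells does not establish that invasiveness generally hinders growth. Their own capacity is tested by purifying them, confirming invasion and inoculating them alone.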